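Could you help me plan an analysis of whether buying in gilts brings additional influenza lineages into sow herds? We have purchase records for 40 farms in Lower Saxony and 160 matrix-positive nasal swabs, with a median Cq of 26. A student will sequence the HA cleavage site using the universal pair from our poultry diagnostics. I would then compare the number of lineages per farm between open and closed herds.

Generate your sequences with pooled primers, one pair per swine lineage, before comparing farms. Bird-validated universal pairs can lose most pig swabs despite low Cq, so your counts could reflect primer fit more than purchasing. Use current German alignments to target pandemic H1, avian-like H1, human-like H1 and H3 individually, with 180–230-base cleavage-site products, sparse degeneracy and well-matched 3′ ends. Run them together at 0.2 µM each. Tentatively expect about three quarters to yield sequence; evidence is sparse, so test known positives of all four first. Then compare herds, allowing for how many swabs were typed.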